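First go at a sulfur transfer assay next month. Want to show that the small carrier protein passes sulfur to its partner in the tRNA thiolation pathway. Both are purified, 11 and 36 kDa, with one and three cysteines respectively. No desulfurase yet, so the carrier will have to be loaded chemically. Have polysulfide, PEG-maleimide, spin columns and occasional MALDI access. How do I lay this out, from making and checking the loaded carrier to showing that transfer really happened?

I'd load the carrier, remove the donor, then show the carrier losing sulfur as the partner gains it. First check that it isn't a Urm1-type carrier ending in diglycine, since those need a thiocarboxylate that polysulfide alone won't make.

- Reduce both proteins with 5 mM DTT for 30 minutes, then desalt twice into degassed HEPES, pH 7.5, with 150 mM NaCl and 0.1 mM DTPA.
- Load 100 µM carrier with 0.5 to 1 mM fresh polysulfide for 20 minutes at room temperature. Desalt twice and use immediately.
- Check loading with 2 mM PEG-maleimide (5 kDa) in SDS at pH 7 for 15 minutes. Run unboiled, with and without 50 mM DTT. Thiols shift too, so only reversible shifts count. Include an unlabeled, nonreduced aliquot, since polysulfide can bridge single-cysteine proteins into dimers that may split during labeling and mimic persulfide. If dimer dominates that lane, load more dilute protein and recheck.
- Mix 20 µM carrier with 10 µM partner and label samples likewise at 0, 0.5, 2, 10 and 30 minutes. A 4 to 20% gel resolves both.

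Your key control is protein-free polysulfide, desalted identically and added to the partner, which exposes carryover. Also run unloaded carrier with partner, and loaded carrier alone.

Confirm by MALDI after iodoacetamide capping (+89 versus +57 Da), briefly digesting the partner without reductant. Serine mutants can then identify the acceptor cysteine.

If nothing transfers, add Mg-ATP and tRNA, then consider a missing relay protein.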